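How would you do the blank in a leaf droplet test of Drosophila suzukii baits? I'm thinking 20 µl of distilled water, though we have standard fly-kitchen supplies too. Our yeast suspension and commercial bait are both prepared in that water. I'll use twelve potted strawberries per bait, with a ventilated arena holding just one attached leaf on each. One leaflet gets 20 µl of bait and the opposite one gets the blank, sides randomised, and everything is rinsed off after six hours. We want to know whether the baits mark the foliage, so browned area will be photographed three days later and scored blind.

The blank has to reproduce what happens to a leaflet apart from the bait itself, which here means a droplet sitting for six hours, time in the arena and a rinse. Both baits are prepared in your distilled water, so the same water is the true vehicle for each. There is no separate buffer or solvent that you have added and need to match.

The droplets will not behave identically, even at 20 µl apiece. A commercial bait may spread further, and a sugary or yeasty drop may stay wet longer or become osmotically harsh as it dries. That would matter if you wanted to identify the ingredient or mechanism responsible for browning. For your question, those properties are part of what applying the bait does. Adding sucrose or agar from the fly kitchen to imitate them could make the blank mark the leaf too, and you would subtract away some of the damage you want to detect.

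Leaves also differ in age, cuticle and susceptibility, but opposite leaflets of one leaf are about as closely matched as you can get, and randomising sides handles any consistent difference in light or airflow. One leaf on each of twelve plants gives you twelve independent pairs per bait. Keeping the leaf attached avoids browning from excision over the three days. Fermentation volatiles could in principle reach the control leaflet, but with so small a drop in a ventilated arena, injury at that distance is unlikely.

Rinsing should remove most coloured residue that could pass for dead tissue, and a stain that survives it is still a mark on the foliage. Any injury from the rinse or enclosure falls on both leaflets, while blind scoring keeps expectations out of the area measurements.

Use 20 µl of distilled water, just as you proposed.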